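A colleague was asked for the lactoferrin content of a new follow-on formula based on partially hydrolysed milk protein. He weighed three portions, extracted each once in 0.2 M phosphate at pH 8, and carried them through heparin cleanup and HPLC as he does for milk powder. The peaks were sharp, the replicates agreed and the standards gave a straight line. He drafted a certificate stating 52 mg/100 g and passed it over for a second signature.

The detector sees only lactoferrin that has both left the food and bound to heparin. Food components can hold it back, and multivalent metals can obstruct binding. Replicates share these losses while pure standards avoid them, so neither supports signing this certificate.

His buffer serves many dairy products well. For partially hydrolysed formula, though, recovery is inconsistent across laboratories, and about half can go missing. The reason has not been tested. I would request the following work.

First, add known lactoferrin to the powder, for example at 25, 50 and 100 mg/100 g. Extract these portions and unspiked controls twice in warm phosphate. Divide each increase by the amount added and multiply by 100. If about 90% or more returns, report the content using that procedure.

Otherwise, spike a finished extract as well, to tell column losses from extraction losses, and move to freshly made phosphate containing all four of these additives:

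- Use 2 M urea to loosen matrix interactions without preventing capture.
- Use 80 mM NaCl to limit nonspecific electrostatic binding.
- Use 4 mM EDTA to tie up metals.
- Use 0.16% Tween 20, which probably weakens hydrophobic association.

Finish by adjusting to pH 6.0, because recovery with this mixture declines at 7 and 8. The benefit is greatest in combination. The recipe has not been widely confirmed, so he should test binding with standards and measure recovery again. Under 100 mg/100 g, a second or third extraction remains worth considering.

For the rerun, homogenise, verify pH, centrifuge and pool successive aqueous extracts. Apply them to heparin, wash, and release the protein with buffered 1 M NaCl. Chromatograph on wide-pore C4 in water and acetonitrile, with 0.1% trifluoroacetic acid in each. Quantify at 280 nm using 10–250 µg/mL standards (r² ≥ 0.995).

Report C × V × D / (10 × m) in mg/100 g, taking C as eluate µg/mL, V as eluate mL, D as total over loaded extract volume and m as sample grams. The certificate should specify heparin-binding lactoferrin, because fresh spikes do not establish recovery of protein denatured during processing.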